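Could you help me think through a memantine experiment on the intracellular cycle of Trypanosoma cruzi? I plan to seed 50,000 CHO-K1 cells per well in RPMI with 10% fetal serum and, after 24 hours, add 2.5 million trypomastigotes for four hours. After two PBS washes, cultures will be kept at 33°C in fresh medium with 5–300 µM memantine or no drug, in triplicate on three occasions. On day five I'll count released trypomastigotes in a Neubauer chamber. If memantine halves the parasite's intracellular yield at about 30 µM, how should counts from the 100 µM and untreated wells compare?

Released trypomastigotes reflect both parasite growth and host survival, so the first question is what else memantine does to CHO-K1 cells. As a lipophilic amine, it accumulates in acidic compartments and can cause vacuolation and, at high enough doses, death. To mimic the supposed effect, it would have to disable about half the host cells at 30 µM. That is unlikely, because these cells lack functional NMDA receptors and nonspecific toxicity generally requires, roughly, hundreds of micromolar. The 300 µM wells deserve more caution, and uninfected cultures dosed for five days at 33°C would establish the margin.

The same weak-base behaviour could disturb the acidic vacuole through which the parasite enters. However, drug is added only after the four-hour invasion period, so initial infection should be equal, and any effect on later escape is part of the intracellular yield being measured.

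The two PBS washes will leave some of the inoculum behind, which could put a floor under the counts. Few of these nondividing parasites should remain as motile trypomastigotes after five days, whereas each productive cell releases tens to hundreds. The serum and 33°C incubation are shared by all wells and support this cycle.

The 100 µM wells should therefore contain clearly fewer trypomastigotes than the untreated wells. A simple inhibition curve with a slope of one leaves 30/(30 + 100), or about 23%, of the control yield, while a slope of two leaves about 8%. A rough expectation is a tenth to a quarter of the untreated count.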